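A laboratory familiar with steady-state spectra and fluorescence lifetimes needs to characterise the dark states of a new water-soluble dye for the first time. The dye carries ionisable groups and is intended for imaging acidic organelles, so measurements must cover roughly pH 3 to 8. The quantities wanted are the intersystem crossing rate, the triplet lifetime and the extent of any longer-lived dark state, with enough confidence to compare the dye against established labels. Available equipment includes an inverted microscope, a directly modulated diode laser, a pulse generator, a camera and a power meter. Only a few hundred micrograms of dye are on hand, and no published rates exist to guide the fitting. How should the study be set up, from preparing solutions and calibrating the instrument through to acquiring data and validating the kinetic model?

Use transient state (TRAST) imaging, which measures average fluorescence against excitation pulse width.

1. Freeze aliquots of a roughly 1 mM stock. Dilute to 0.1 to 1 µM in 10 mM citrate plus 10 mM phosphate, at matched ionic strength, in half-unit pH steps. Sealed 50 µL wells suffice.
2. Measure absorption and fluorescence lifetime at each pH, and fix these in the fits.
3. Measure power at the sample and image the beam in a thin dye film. Aim for a radius near 10 µm and 1 to 50 kW/cm², attenuating with filters. Check camera linearity, and borrow a fast photodiode to verify pulse widths.
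4. Run a reference first, such as rhodamine 110 for blue excitation. Expect a triplet lifetime near 2 µs in aerated water.
5. Record about 25 logarithmically spaced widths from 100 ns to 1 ms, at 1% duty cycle, constant total illumination time and four irradiances. Shuffle the order, subtract blanks and repeat a short-pulse reference to track bleaching.
6. Fit globally at each pH, including the beam profile. Add a second dark state only if residuals demand it.
7. Validate with argon, which should lengthen the triplet, and ascorbate, which tests for radicals. Try 0.1% duty cycle to check recovery.
8. Vary buffer concentration to expose proton exchange. If excitation shifts your dye's pKa, slow exchange may add a microsecond rise or decay that masks the triplet. Buffer speeds the exchange, so compare 20 and 40 mM total buffer at your highest irradiance, at pH 3 and near the pKa. If the curves differ, add buffer until their shape stops changing, and use that concentration throughout.

Compare labels under identical conditions using three independent preparations. If slow recovery depends on spot size, diffusion is contributing, so immobilise the dye.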